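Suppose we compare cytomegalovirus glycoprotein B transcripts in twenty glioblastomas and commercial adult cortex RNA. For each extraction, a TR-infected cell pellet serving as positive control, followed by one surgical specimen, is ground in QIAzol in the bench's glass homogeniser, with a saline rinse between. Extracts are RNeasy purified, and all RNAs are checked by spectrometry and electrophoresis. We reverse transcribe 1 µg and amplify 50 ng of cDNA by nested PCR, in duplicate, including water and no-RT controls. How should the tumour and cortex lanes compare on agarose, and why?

A misleading result with perfect controls would require viral template to enter the tumours at a step that the negatives never encounter. The homogeniser is such a step. Every tumour follows an infected pellet rich in glycoprotein B RNA, and a saline rinse will not reliably clear lysate from the glass. QIAzol inactivates RNases, so the residue is likely to survive and purify with the tumour RNA.

Very little is needed. As a rough illustration, if a pellet contains a hundred million target transcripts, carrying over one part in ten thousand transfers ten thousand. Even if only a thousandth of the extract reaches a reaction, that leaves about ten copies, within reach of nested PCR.

The controls would miss this. Water bypasses the homogeniser, as does the commercially extracted cortex RNA. No-RT reactions can reveal carried-over viral DNA, but extraction removes most DNA, and contaminating RNA requires reverse transcription just as authentic transcripts do. Duplicates share the same extract, while spectrometry and electrophoresis assess only bulk RNA.

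Most or all tumour lanes should therefore show the expected glycoprotein B band, with cortex and water blank and no-RT lanes probably blank, whether or not the tumours express the virus. Positive-control carryover is sufficient to explain that pattern. The comparison needs fresh tissue processed with disposable equipment away from infected material, alongside control brain tissue and extraction blanks. A mock extraction after the pellet and saline rinse would test carryover directly, and sequencing a strain-variable region could show whether existing products match TR.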